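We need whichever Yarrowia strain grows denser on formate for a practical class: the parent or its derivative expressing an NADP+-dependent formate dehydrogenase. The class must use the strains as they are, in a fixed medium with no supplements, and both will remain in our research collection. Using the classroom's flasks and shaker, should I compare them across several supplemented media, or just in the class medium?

Aeration differences between trial and class would ordinarily concern me, but you're using the same equipment. Your readout does merge a modification's benefits with its costs, which can make a useful change appear worthless. On formate, which inhibits respiration, an NADPH-supplying enzyme may cause enough oxidative stress to obscure its advantage. The evidence is mixed, so someone deciding the construct's future should check both strains with and without antioxidant.

You, though, are discarding nothing, and your students cannot add protection. Any oxidative cost will be present in their flasks too, so it belongs in your measurement.

Use just the class medium. Grow three independent clones of each strain on the class schedule, compare final optical densities, and take the denser one. If they tie, either will serve.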